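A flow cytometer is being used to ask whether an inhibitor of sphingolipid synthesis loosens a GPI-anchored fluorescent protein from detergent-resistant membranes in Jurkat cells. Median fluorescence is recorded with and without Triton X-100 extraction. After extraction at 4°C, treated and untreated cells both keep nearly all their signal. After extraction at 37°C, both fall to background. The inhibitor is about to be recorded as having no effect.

Define retention as R = (extracted signal − background)/(unextracted signal − background). Warming makes the membrane easier to dissolve, so R falls from about one to about zero across some temperature range. Weaker association moves that range downward.

The treatment effect is the vertical gap between two such curves. If both are still high at 4°C and both have bottomed out by 37°C, the gap is near zero at each, even for a large shift. It follows that you must measure between them.

Extract untreated cells at several temperatures, beginning with 20°C, a guess with little evidence behind it. Choose the one where R just starts falling, since normal association mostly holds there while weakened association gives way. Fix that temperature and the exposure time, use a controlled block, and compare R across at least three biological replicates by Welch's t-test. Keep both extremes as checks, and confirm that cytosolic GFP washes out.

Lower retention only in the middle means weakened association. It neither identifies the cause nor demonstrates rafts in living cells.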